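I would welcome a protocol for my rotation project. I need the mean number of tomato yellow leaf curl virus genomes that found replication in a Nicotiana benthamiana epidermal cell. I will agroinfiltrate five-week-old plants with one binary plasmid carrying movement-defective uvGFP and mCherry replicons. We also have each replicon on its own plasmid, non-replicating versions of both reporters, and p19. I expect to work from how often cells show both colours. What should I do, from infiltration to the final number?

Above all, count the three kinds of fluorescent cell separately and estimate the colour share along with founder number. Linked replicons of this virus can contribute very unequally, for unknown reasons. Doubles then become rarer, so assuming 50:50 can underestimate founders by up to about half.

1. Check that separate plasmids reach the same cells. Co-infiltrate the two non-replicating reporters at OD 0.033 each, plus p19. Then pair each replicon with the opposite non-replicating reporter at OD 0.05 each. These controls do not show that the linked construct arrives intact.

2. Image four days after infiltrating the replicons, with thresholds set on single-colour controls. Count green-only (G), red-only (R) and double-positive (B) cells in at least ten 2.4 mm² fields per group, in three repeats.

3. Calculate λg = ln(1 + B/R) and λr = ln(1 + B/G). The mean founder number is λ = λg + λr, and the green share is p = λg/λ. Do not judge balance from all green-positive versus all red-positive cells, because that understates the skew.

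4. Calculate the equal-share estimate, 4 artanh(f), where f = B/(G + R + B). If it lies below λ by more than repeat-to-repeat error, it is too low.

5. Pool repeats by fitting one λ per condition and a separate p for each repeat. Maximise the sum of G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr). Here Pg = (exp(pλ) − 1)/(exp(λ) − 1), and Pr uses 1 − p in place of p. Bootstrap leaves or plants for intervals.

6. Since λ is your main result, run both linked and separate constructs at OD 0.05 and 0.5. A stable λ argues against the inoculum being limiting.

This recipe assumes independent Poisson founders and no spread between cells, and its accuracy against a known founder number isn't established. State that, and report the fitted λ with its interval and each repeat's share.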